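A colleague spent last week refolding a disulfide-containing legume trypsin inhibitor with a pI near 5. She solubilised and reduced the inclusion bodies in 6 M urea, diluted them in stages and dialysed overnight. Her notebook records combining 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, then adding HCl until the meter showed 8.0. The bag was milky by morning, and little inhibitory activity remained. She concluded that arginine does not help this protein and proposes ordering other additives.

Arginine free base at this concentration takes 20 mM phosphate to roughly pH 10–10.5, and that rise can be part of how it prevents aggregation. Her HCl reversed it. The milky bag therefore counts only against arginine at pH 8, and it is too early to abandon the additive.

She should remake the phosphate and salt at pH 8.0, add 8.71 g/L of the base last, and write down the cold pH without altering it. Portions lowered to 9 and 8 provide the comparison. If material permits, a carbonate bath without arginine, matched to the highest pH, will show what alkalinity does alone.

Each bath gets one small bag at no more than 0.5 mg/mL, for about 16 hours and then 6–12 hours after a change. Total trypsin inhibition, measured at a shared pH, should decide the matter, supported by turbidity and a non-reducing gel.

Success is uncertain, as the idea rests on slender, qualitative evidence. Alkali can also damage proteins, so she needs fresh urea, cold baths and no unnecessary delays.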